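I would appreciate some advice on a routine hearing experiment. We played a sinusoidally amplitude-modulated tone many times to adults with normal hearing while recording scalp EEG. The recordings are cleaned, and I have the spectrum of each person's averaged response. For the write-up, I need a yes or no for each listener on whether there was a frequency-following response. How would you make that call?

Such a tone contains three frequencies: the carrier and two sidebands, one modulation frequency above and below it. Healthy listeners occasionally show a response only at a sideband, so looking at the carrier alone undercounts them.

List all three in advance and remove any that fall on mains harmonics. At each of the K remaining frequencies, divide power by the mean of M nearby noise-only bins and compare it with F(2, 2M). Answer yes if any p-value is below 0.05/K. Otherwise, say "not detected," which does not imply impaired hearing.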